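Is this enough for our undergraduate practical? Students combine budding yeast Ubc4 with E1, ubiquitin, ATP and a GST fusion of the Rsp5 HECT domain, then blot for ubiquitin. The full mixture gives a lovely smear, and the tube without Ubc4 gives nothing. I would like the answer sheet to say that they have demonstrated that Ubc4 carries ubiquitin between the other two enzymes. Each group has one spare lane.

Spend that lane on an equal amount of Ubc4 with its catalytic cysteine changed to alanine, purified the same way and verified as folded but unchargeable. Leaving Ubc4 out cannot distinguish a carrier from a protein that merely needs to be present. A shortened HECT ligase can smear with an unchargeable E2 variant yet stay blank without it. Evidence for this is thin and concerns HUWE1, so the extra lane checks your Rsp5 construct.

Also demonstrate charging. Give 2.5 µM Ubc4 up to ten minutes at room temperature with 300 nM E1, 20 µM ubiquitin, 5 mM ATP and magnesium. A nonreducing gel should show a band about 8.5 kDa higher that reducing agent removes.

Your answer holds if that band appears and the mutant gives no smear. With the present tubes, students can say only that conjugation requires the Ubc4 preparation.

Should you extend the class to Ubc13, charge it without Mms2, run ligase reactions with and without Mms2, and check for single ubiquitin additions and free chains before marking it inactive.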